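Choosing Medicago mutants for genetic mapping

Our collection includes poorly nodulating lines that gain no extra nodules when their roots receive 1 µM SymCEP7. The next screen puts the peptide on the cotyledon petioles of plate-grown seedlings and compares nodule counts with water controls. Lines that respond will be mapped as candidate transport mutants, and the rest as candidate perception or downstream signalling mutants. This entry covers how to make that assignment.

Screen shoots at 10 nM, a hundredth of the root concentration. At 1 µM, even wild-type plants form fewer and later nodules, so lines with intact shoot signalling could enter the wrong mapping project.

1. Run wild type with water and tenfold dilutions from 1 µM to 1 pM, comparing each separately with water. This verifies the expected promoting window of 10 pM to 10 nM.

2. Prepare the screening solution carefully, because the benefit vanishes at 100 nM.

3. Give four-day-old seedlings 10 µl, topping up daily for five days without runoff. Begin by inoculation, since limited evidence suggests that a day later is too late.

4. Include wild type and the receptor mutant cra2 to show what response and nonresponse look like.

5. Score about 24 plants per treatment early and at 14 days to catch delays, and repeat independently.

6. Retest apparent nonresponders at lower doses before assigning them, because they may have been overdosed. Check shoot miR2111 precursors after 48 hours at 10 nM, as a rise indicates that perception still works.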